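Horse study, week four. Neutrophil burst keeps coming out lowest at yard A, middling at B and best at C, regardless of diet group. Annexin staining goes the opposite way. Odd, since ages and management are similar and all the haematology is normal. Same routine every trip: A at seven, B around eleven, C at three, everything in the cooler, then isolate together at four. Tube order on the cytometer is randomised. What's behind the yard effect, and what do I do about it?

The yard effect is almost certainly sample age. At isolation, blood from A is nine hours old, B five hours and C one hour. Stored neutrophils progressively lose burst capacity and become annexin positive, which fits both gradients, while routine counts stay normal. Randomising the cytometer order can't undo that. Chilling and rewarming may add to it, and time of day is a less likely contributor.

To confirm it, take blood from three or four horses at one yard and isolate aliquots after one, five and nine hours in the usual cooler. Hold a parallel set at room temperature to test the storage conditions too. Reversing the route on the next trip is a simpler check, and C should become the worst. If A stays lowest with equally fresh blood, then look for a real yard difference.

The best fix is to visit one yard per day, bleeding at the same hour and starting isolation after a fixed delay, ideally within two hours. Alternatively, have someone run each yard's samples back for separate processing. Carry the tubes at about 18 to 22 °C, away from ice packs, and log each draw and isolation time. If you must keep a single batch, shorten the trip or send several people out at once. Rotating the route is the fallback, as it spreads the bias across yards but leaves the noise.

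Your first four weeks may still be usable for the diet question, provided each diet is represented at each yard. Compare diets within yards by including yard as a blocking factor and accounting for repeated measures on each horse. You can't separate yard from delay statistically, so don't report it as biology, and bear in mind that ageing could mask a diet effect at A. When you switch, run the old and new schedules side by side once, so that the change isn't mistaken for a late response to diet.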